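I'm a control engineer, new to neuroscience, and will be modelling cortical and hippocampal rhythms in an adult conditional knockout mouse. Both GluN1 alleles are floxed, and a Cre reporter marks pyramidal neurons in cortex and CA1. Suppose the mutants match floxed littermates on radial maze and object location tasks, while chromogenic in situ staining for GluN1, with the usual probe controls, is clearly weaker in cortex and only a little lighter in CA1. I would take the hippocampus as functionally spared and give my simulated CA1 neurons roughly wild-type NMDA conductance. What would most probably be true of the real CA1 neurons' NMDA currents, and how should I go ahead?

GluN1 is required for functional NMDA receptors, so a neuron that deletes both copies loses essentially all NMDA current once its existing protein turns over. The issue is therefore what fraction of CA1 pyramidal cells have recombined. The reporter shows that Cre has been active there. Reporters can recombine more readily than a target gene, so true sparing is possible, but it needs independent support.

Normal behavior offers little. Mice can solve some spatial tasks despite substantial loss of hippocampal NMDA receptors, depending on training and task demands, and fast AMPA transmission continues. Intact and deleted CA1 could both produce these scores.

The staining seems more direct, but chromogenic detection is an amplified, saturating measurement. CA1 cell bodies are tightly packed and normally rich in GluN1 message, so a large loss can leave the band looking dark, while the same loss is obvious in the more dispersed cortex. Interneurons and unrecombined cells add signal, and a probe outside the deleted segment may detect nonfunctional transcript. The usual controls establish specificity without establishing linearity. In control terms, a small output change from a possibly saturated sensor puts little bound on the input change. Meanwhile, the cortical decrease shows that this Cre can delete this allele, and even CA1 has shifted in the expected direction.

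The most probable reading, held with moderate confidence, is that NMDA currents are greatly reduced or absent in most reporter-positive CA1 pyramidal neurons. Provisionally set their NMDA conductance near zero, leave interneurons unchanged, and sweep the fraction of spared pyramidal cells up to the wild-type case. Before fixing that fraction, ask for whole-cell NMDA to AMPA current ratios from marked CA1 neurons and littermate controls at the age being modelled.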